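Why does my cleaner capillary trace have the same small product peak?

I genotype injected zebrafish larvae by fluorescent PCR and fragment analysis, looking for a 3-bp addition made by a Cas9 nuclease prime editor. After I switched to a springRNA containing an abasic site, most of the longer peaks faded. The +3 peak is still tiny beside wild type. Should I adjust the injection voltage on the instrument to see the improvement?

Your instrument may well be telling the truth. Those longer peaks were probably insertions carrying copied scaffold, which the abasic site blocks. It is natural to expect their signal to move into +3, because the modification helps in cultured human cells. In fish embryos of this species, however, you should expect roughly unchanged exact insertion. Few targets have been tested, so a slight benefit isn't excluded.

To grow that peak, give the guide a homology arm. Replace the abasic site with about 13 nt that are the reverse complement of the PAM-containing strand directly past the cut. Keep the insert template and primer-binding site after it. Such pegRNAs tend to outperform springRNAs severalfold, probably because base pairing positions the second junction.

For a rough comparison, divide the +3 area by the area of all allele peaks, wild type included. Leaving wild type out makes any loss of byproducts look like progress. Length cannot prove that an insertion is exact, so confirm by sequencing amplicons from about ten single larvae per guide and calculating exact reads over all reads.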